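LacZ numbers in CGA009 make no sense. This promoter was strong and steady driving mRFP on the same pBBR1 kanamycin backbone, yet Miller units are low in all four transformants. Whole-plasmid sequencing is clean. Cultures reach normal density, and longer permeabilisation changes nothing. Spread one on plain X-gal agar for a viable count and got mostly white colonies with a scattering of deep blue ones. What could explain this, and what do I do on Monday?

Most cells have probably lost the plasmid. Deep blue colonies show the reporter works, while plasmid-free cells dilute your Miller units. In CGA009, kanamycin can maintain pBBR1 with mRFP yet fail with lacZ, possibly because it kills slowly, so I'd switch to gentamicin.

On Monday:

1. Start swapping the marker, insulating your promoter from cassette read-through. Select at 300 µg/mL gentamicin. More kanamycin may only slow growth.
2. Patch about 20 whites and several blues onto kanamycin X-gal plates, with wild type alongside.
3. Run colony PCR for the backbone and lacZ. Whites lacking both have lost the plasmid. If they retain it, sequence from those colonies, since your earlier prep could miss later mutations.
4. Test how quickly each antibiotic stops wild type in your assay medium, then plate without antibiotic, allowing ten days for survivors.

Then assay short cultures from blue gentamicin transformants, checking retention by plating or qPCR (under one plasmid per chromosome is poor). If loss continues, use a stabilised vector, integrate the reporter or return to mRFP.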